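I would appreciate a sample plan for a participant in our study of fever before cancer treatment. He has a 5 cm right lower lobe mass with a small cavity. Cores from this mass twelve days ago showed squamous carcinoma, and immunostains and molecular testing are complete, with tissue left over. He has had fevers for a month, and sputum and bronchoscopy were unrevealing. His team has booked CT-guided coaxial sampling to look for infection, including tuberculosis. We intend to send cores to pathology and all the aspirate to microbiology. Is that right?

The deciding detail is that this same mass already has a complete cancer diagnosis, with tissue to spare. Your allocation is right.

When a lesion might be either cancer or infection, some aspirate belongs in formalin for a cell block, because it can reveal tumor that the cores miss. Here there is no undiagnosed cancer to catch and no shortage of material for staining. Fixing aspirate would only take it away from the tests that can answer your question.

1. Ask microbiology beforehand about minimum volumes, accepted containers and priorities if the sample is small. Tell them about any antimicrobials he has received and that tuberculosis is possible.
2. Take two or three cores, put them in 10% formalin, and request organism stains, including fungal and acid-fast stains. Histology can show infections that fail to grow. Keeping a fresh core for culture is also reasonable.
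3. Compare the introducer position with the opening scan, as bleeding after coring can exaggerate the size of the mass.
4. Take the gun out, attach a 10 mL syringe to the introducer, and aspirate before withdrawal. If the cores were unsuccessful, still try, as long as he remains stable.
5. Send the entire aspirate to microbiology, sterile and unfixed. Inoculate a mycobacterial/fungal bottle directly if the laboratory permits, and keep a portion for tuberculosis PCR. Run both, because each can detect cases the other misses. Fever with a cavity also warrants routine bacterial culture and an anaerobic bottle.
6. Observe him for pneumothorax and hemoptysis under your normal recovery protocol.
7. Read the stains, PCR and cultures together, remembering that mycobacterial cultures take weeks.

Even combined, these tests may miss something like a third of infections, although that estimate rests on limited evidence. If everything is negative, his team should weigh his clinical course and imaging before attributing the fever to the tumor.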